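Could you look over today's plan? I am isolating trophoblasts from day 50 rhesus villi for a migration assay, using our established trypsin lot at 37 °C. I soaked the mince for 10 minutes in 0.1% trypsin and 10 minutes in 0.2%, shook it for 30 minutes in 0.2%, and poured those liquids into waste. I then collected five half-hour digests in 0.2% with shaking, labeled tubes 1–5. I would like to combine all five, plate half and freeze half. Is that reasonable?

A hasty verdict would reject tubes 1–3 as early digests and cost you a large share of your good cells. Early material is a concern when it comes from roughly the first 50 minutes of mild trypsin treatment. That material tends to carry debris and poorly attaching cells, many of which express both cytokeratin 7 (CK7) and vimentin.

You poured that material away. Your tube 1 is the tissue's fourth exposure to enzyme, and your five tubes together cover minutes 50–200, when the useful trophoblasts are expected to come free. Go ahead and combine them all.

1. Bring each tube to 10% serum if you have not already done so.
2. Spin down the cells, merge the five pellets, and strain the suspension through gauze followed by nylon mesh.
3. Load it onto Percoll steps of 30% and 65%, and centrifuge for 20 minutes.
4. Take the cells at the boundary between the layers, wash them and make a viable count.
5. Put half on collagen, including a coverslip for staining, and freeze the other half in medium with 10% DMSO.
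6. At 24 hours, look at attachment and label the coverslip for CK7, vimentin and nuclei together. Score 100–200 cells in each field.
7. Report purity as 100 × (CK7-positive count − double-positive count) / nuclear count. Use the culture for migration work if it reaches 90%.
8. Thaw one vial to confirm recovery before you depend on the bank.

There is also no reason to drop tube 5 simply because the tissue had been digested for so long. Stromal cells can stay rare on this schedule after gradient separation and attachment. The timing has a narrow evidence base, so let your own coverslip establish the purity, and examine the rounds individually if you later change the enzyme lot, schedule or gestational age.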